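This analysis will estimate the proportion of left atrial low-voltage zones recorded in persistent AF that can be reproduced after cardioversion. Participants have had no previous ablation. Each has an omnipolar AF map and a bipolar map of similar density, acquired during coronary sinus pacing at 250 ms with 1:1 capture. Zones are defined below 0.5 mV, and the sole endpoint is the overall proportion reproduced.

A hasty count would wrongly reject rate-dependent zones if the reference were slow, because such tissue regains voltage in sinus rhythm or at 600 ms. Our reference was paced at 250 ms, already approaching AF rates, so that concern does not apply. We will therefore compare the two maps directly, pair points within 3 mm along the surface, and divide matched AF zones by all AF zones assessed. Unmatched zones will be reported as unconfirmed, and the overlap criterion will be varied to test sensitivity. This endpoint requires no further map.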